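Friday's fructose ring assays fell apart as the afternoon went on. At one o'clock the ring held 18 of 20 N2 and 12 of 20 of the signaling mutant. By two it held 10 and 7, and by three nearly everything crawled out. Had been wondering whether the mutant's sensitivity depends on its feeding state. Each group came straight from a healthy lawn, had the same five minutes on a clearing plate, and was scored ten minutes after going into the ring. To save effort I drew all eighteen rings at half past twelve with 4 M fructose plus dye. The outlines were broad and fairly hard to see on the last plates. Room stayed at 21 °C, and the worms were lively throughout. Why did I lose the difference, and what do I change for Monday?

Your rings almost certainly diffused. The broad, faint outlines and failing N2 both point to a fading osmotic barrier, and feeding was matched throughout.

For Monday:

- Draw each 4 M ring just before use, adding worms a fixed time later, about five minutes, once it has soaked in.
- Keep the volume and diameter constant, using equally dried plates. To save effort, mark circles on the bases beforehand.
- Run both strains side by side, and repeat any round in which N2 retention falls below about 80%.

If fresh rings leak, remake the fructose and try drier plates. The one o'clock difference is promising but inconclusive with 20 worms each, so run about six rings per strain and repeat on two more days before testing feeding state. Then use separate groups at 10, 30, 45 and 60 minutes off food, with N2 at each. Some RGS mutants switch from defective to hypersensitive to quinine after a wait that depends on genotype, so one time point can mislead, though your mutant and fructose may behave differently.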